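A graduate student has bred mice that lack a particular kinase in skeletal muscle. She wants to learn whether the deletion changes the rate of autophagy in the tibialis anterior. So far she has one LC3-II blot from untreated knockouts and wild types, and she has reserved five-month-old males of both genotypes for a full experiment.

**Why is her blot insufficient, and what should she measure?**

LC3-II abundance reflects both production and removal. She should restrict removal with 0.4 mg/kg intraperitoneal colchicine at hours 0 and 24, alongside vehicle controls, and harvest at hour 48. Each genotype's flux is its colchicine mean minus its vehicle mean, using normalized LC3-II from shared blots. The genotype-by-colchicine interaction tests whether those fluxes differ.

**Can her mice keep their food?**

They probably can, since colchicine usually raises LC3-II in fed muscle and can expose genotype effects there. Experience varies between laboratories for unknown reasons, so she must first see a clear rise in her own fed wild types. Otherwise, a real difference could pass unnoticed.

**When should she change the design?**

She should add groups fasted during treatment if that check fails or she wants to study induced flux. Extra colchicine is unsafe, with 0.6 mg/kg potentially fatal. Fasting requires explicit approval, water, close observation and the shortest effective duration, because two days can cost about a fifth of body weight. Those groups tell her only about induced flux.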